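How much of a preserved specimen is the preservative's work? In certain mice used to study Alzheimer's disease, protein deposits in the brain look fuzzy after standard fixation and acid treatment. With another fixative they look compact. The standard one may anchor them too feebly for the handling that follows.

Researchers who isolate nerve endings meet a different distortion. Formaldehyde gathers the floating endings into clumps, probably because its chemistry is hard to stop, and strangers end up looking like connected partners. In both fields, an arrangement produced at the bench can be credited to life.

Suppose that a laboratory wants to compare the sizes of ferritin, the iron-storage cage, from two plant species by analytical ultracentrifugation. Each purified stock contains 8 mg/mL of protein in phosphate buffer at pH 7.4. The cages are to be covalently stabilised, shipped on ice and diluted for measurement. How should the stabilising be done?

Here too, chemistry comes between the object and the observer, and whatever moves during treatment may stay moved. The cages resemble the nerve endings in being free to collide. Like the deposits, they will be judged by a property that preparation can change. Joined cages would sediment faster, and one species might wrongly be said to build bigger particles.

For these ferritins that is a suspicion, but it has grounds. The 1% formaldehyde familiar from cell biology can aggregate purified proteins and disrupt their assemblies within ten minutes. In the few proteins characterised, the cross-linker BS³ at 1-10 mM leaves overall shape, as judged by X-ray scattering, essentially unchanged for up to an hour. Formaldehyde at 0.1% largely preserves it for about 20 minutes.

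The laboratory should begin with freshly dissolved BS³ at 1 mM for 30 minutes, stopping the reaction with 20-50 mM Tris, pH 8. For each species, it should confirm subunit linkage on a denaturing gel, spin an untreated portion alongside, and reject any treatment that adds fast-sedimenting material.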